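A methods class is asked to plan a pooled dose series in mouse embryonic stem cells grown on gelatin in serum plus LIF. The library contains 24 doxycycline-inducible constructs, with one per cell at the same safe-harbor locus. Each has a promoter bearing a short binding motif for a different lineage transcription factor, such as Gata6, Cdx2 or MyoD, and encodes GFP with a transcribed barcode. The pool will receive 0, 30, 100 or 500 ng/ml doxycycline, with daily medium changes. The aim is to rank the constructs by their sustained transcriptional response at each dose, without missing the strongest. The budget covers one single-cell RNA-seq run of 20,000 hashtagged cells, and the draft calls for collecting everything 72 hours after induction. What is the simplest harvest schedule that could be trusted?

The tempting worry is that 72 hours of Gata6, Cdx2 or MyoD would differentiate cells or slow their growth, removing the strongest responders from the pool. But these constructs carry only binding motifs, and what they express is GFP. We aren't inducing any lineage factor, and one short motif per cell is unlikely to soak up enough endogenous factor to change fate.

Could GFP itself cost us the brightest cells? A modest growth penalty is possible, but we rank by transcripts per cell, so a construct would have to become very scarce to be missed. We have 24 × 4 = 96 conditions and 20,000/96, or about 208 cells for each. Even an assumed fourfold depletion leaves 208/4 = 52, enough to recognize a strong responder.

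Is 72 hours long enough? Assuming a transcript half-life of six hours, we have waited 72/6 = 12 half-lives. At three times that half-life, we still have 72/18 = 4, putting us close to steady state. Daily medium changes maintain the doxycycline, and the shared locus removes differences in integration site.

Might we miss an early peak, or catch a construct after it has been silenced? We might, but a response that has faded by day three isn't the sustained response we want to rank. Adding a second harvest would cut us to 208/2 = 104 cells per condition, mainly to answer a different question.

We should keep the draft and harvest all four doses together at 72 hours, hashtagged in one run. We can be fairly confident of identifying the strongest sustained responders, although near ties may remain unresolved. Our one precaution is to seed sparsely enough that these fast-growing cells are still subconfluent at collection.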